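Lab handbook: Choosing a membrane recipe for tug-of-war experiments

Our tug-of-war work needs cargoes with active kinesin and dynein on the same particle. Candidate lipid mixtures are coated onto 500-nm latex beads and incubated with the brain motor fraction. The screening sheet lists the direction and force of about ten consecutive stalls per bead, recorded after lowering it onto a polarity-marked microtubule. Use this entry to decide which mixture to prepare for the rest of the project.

Most people first rank mixtures by how many traces show both directions. That can discard a good recipe, since only about a tenth of a bead's surface reaches the microtubule, and consecutive stalls probably reuse that patch.

1. Compare beads of equal diameter, because size affects spontaneous reversals.
2. Allow about 45 seconds for activity and note several stall directions. Enter these as one trial, since they share an orientation.
3. Raise the bead clear of the microtubule and coverslip, then briefly switch off the trap while watching it. This step matters most, because tumbling brings other motors within reach.
4. Recapture it and record on the same microtubule, so the track stays constant. Clear stalls each way establish "both."
5. Repeat for one-way beads until pⁿ + (1−p)ⁿ, the chance of missing a motor, falls below 0.05. Here n counts active placements, and p is that mixture's plus-ward share of one-way first placements. Assuming similar beads and independent placements, an even split requires six.
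6. Rank mixtures by their final "both" fraction, which better reflects what they recruit.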